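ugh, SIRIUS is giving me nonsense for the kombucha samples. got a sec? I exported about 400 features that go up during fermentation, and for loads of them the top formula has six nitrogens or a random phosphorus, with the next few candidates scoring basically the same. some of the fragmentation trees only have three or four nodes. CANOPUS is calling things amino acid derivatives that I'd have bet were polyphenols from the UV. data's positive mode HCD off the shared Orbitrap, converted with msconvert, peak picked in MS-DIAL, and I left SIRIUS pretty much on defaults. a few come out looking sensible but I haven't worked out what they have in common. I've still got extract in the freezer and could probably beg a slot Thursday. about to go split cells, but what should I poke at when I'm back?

Your spectra are probably too sparse to constrain the formulas, and CANOPUS inherits the errors. Rerun twenty features with the Orbitrap profile, 5 ppm and CHO only for suspected polyphenols, comparing against CHNO. Allow sodium and ammonium adducts, and check the export includes MS1 isotopes (MAT does).

Then compare five good and five bad raw spectra. If they're richer than the export, use vendor centroiding in msconvert and lower MS-DIAL's MS2 cutoff. If the bad ones have weak precursors, they need more ions. If strong, heavier precursors give only small fragments, suspect excessive collision energy or, if it's a Fusion, poor transmission above roughly five times the first mass. Not every lab sees that, so check by running one at first masses of 50 and 100.

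Take Thursday if the raw spectra are poor. Use an inclusion list, stepped HCD 15/30/45, 100 ms fills and first mass around 100, plus negative mode and a catechin control.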